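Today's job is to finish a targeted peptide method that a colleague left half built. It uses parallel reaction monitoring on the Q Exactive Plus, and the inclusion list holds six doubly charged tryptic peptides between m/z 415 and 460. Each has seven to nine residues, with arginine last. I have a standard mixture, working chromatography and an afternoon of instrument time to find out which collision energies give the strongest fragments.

Where I begin matters most. Peptides of this kind usually favor a direct collision energy of 10-12, roughly half what the customary normalized setting of 27 delivers, probably because they cleave easily and their fragments then break further. Searching near the default would miss that region. My first injection will therefore be at 10, the instrument's floor, and I will climb by 2 until fragment areas clearly shrink. If they shrink from the outset, I will keep 10 and note that the optimum could be lower. Exceptions exist, so each peptide gets its own curve.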